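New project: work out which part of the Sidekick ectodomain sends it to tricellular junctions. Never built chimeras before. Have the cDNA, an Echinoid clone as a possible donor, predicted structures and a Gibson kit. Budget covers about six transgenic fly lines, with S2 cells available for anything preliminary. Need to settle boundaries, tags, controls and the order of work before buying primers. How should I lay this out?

I'd start with large reciprocal swaps, check them in S2 cells, and hold two fly lines back for a second round. S2 cells can test surface delivery and adhesion, but tricellular targeting needs an epithelium.

1. Set boundaries from the structures. Sidekick has six Ig domains followed by thirteen fibronectin type III domains, making that junction the natural first split. Cut within linkers, and keep Ig1 to Ig4 together because they form the adhesive horseshoe.

2. Keep everything else constant. Use Sidekick's signal peptide, transmembrane segment and tail throughout. Put GFP, with flexible linkers, in a poorly conserved part of the tail, leaving the C-terminal PDZ-binding motif free.

3. Design four constructs: wild-type Sidekick, a complete Echinoid ectodomain swap, Echinoid Ig domains on Sidekick's fibronectin region, and Sidekick Ig domains on Echinoid's membrane-proximal region. The first two are your positive and expected negative controls.

4. Assemble with 25 to 30 base overlaps in a UAS attB vector, and sequence the whole plasmids. The same DNA will work in S2 cells with actin-Gal4.

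5. Check size by western, then surface delivery and aggregation in S2 cells. A small extracellular epitope in a linker allows staining without permeabilization. Redesign anything retained inside.

6. Integrate all four at one landing site, and establish conditions with wild type first. Use a weak driver or 18 degrees, since excess protein can spill into bicellular contacts.

7. Score vertex to bicellular intensity, blind, in embryonic epidermis. Use an sdk null background, which is viable, because endogenous Sidekick could recruit chimeras. Start those crosses early.

Echinoid is a reasonable donor, but its Ig domains may bind endogenous Echinoid and pull chimeras into bicellular junctions. It is also much shorter, so lost targeting could reflect size. If the fibronectin region matters, spend the last two lines on a length-matched spacer and a partial swap. If the Ig region suffices, test an adhesion-defective mutant and an Ig1 to Ig4 swap.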